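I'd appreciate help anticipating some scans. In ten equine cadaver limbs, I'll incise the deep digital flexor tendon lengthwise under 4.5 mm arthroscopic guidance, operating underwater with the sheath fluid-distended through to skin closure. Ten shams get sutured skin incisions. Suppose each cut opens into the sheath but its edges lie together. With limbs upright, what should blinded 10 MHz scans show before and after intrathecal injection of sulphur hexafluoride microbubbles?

The first thing I'd consider is air, which could lodge in a cut and outline it brightly before you inject anything. Operating underwater with the sheath distended until closure removes the main route for that, so it should be minor if you also purge your lines and syringes.

Next is whether bubbles can enter a closed cut. They are only a few micrometres across, and touching tendon surfaces are not sealed, so some should get in, especially if you flex the limb after injection. Tight stretches may fill incompletely. Bubbles also rise and can be destroyed by insonation, so scan promptly at low mechanical index, with a dose low enough to avoid shadowing.

Before injection, expect the cuts to be invisible or faint hypoechoic lines, with several missed because there is little fluid between their edges. Afterwards, the sheath fluid should turn bright, and most cuts should show a thin echogenic line running from the surface into the tendon, clearest in transverse views. Shams should show contrast around a smooth tendon with none inside it. Detection should therefore improve, though perhaps not to ten out of ten. Match sheath distension in the shams so that leftover fluid doesn't reveal the groups.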